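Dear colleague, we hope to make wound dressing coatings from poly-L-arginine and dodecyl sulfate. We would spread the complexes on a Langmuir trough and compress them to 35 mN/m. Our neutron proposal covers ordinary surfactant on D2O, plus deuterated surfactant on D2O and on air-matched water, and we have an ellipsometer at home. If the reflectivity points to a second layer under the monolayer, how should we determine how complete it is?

Most people would begin by fitting one structure to all three isotopic combinations, or contrasts. That can mislead. In spread hyperbranched polyethylene imine/dodecyl sulfate at 40 mN/m, deuterated surfactant on D2O resolves nothing below the monolayer, while the other two contrasts jointly fit roughly 40% patch coverage. If your peptide does likewise, a common value would misrepresent at least one curve. Once any contrast shows a second layer, proceed as follows.

1. Fit a reference model with shared thicknesses, monolayer parameters and coverage. Keep surfactant chains and headgroups equimolar.

2. Free the coverage for one contrast at a time, allowing zero. Don't presume which will move, or how far. Keep the reference if it fits about as well.

3. If one release clearly helps, return to shared coverage and vary the peptide's depth profile and proton exchange fraction within plausible limits. If the misfit goes, retain sharing.

4. Otherwise, try separating just that contrast. Give it its own volume fractions for the patches and the peptide beneath them, and tie these across the remaining two. It then stops constraining their coverage. Report a zero as "no structures resolved."

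5. Before claiming a physical difference, run ellipsometry on repeat films of every isotopic composition at 35 mN/m. Subtract each bare liquid's signal and average over time. A reproducible shift matching the fitted change supports a real difference. Equal signals point to the model or that contrast's sensitivity. Scatter as large as the expected shift decides nothing.

"Do we actually know why the polyethylene imine curves disagree?"

The explanation hasn't been settled. Deuteration might alter how much structure forms. Or the patches might escape detection, because deuterated surfactant nearly matches D2O and leaves mainly their poorly located polymer to be seen. Steps 1 to 4 apply either way, so use them for your coverage, and claim an isotope effect only if step 5 supports it.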